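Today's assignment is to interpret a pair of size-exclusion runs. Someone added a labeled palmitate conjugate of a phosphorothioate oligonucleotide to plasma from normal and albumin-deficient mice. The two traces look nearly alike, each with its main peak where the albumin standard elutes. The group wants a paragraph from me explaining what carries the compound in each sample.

My first thought is a sample mix-up, since I would expect lipoproteins to take over. An albumin immunoblot can check that, but these traces need no mistake to explain them. The column reports only size, and the backbone has binding partners of its own. Histidine-rich glycoprotein (HRG) is albumin-sized and binds tightly enough to make up for its scarcity.

What I need most is a ranking that includes such proteins. I will obtain Kd values, with and without palmitate, for HRG, transferrin, albumin and the lipoproteins. Each gets a weight w, its molar site concentration divided by Kd, and a trace-level share of w/(1 + Σw). For the deficient mice, I will omit albumin, use their own measured protein levels, and pool shares by elution window.

I also want plasma titrations and runs with free probe and unconjugated oligonucleotide. Support for HRG is slim, so only depletion and add-back would let me name it. Until then, my paragraph will say "a 60–80 kDa carrier" for both samples.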